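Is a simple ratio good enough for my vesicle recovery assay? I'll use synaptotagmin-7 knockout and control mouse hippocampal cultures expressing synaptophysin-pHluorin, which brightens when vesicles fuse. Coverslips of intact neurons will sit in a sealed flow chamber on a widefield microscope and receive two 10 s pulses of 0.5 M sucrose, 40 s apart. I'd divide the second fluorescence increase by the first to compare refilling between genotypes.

Yes, use the ratio as you planned. Measure each fluorescence increase from the baseline just before its own pulse, divide the second by the first, and compare those values between genotypes.

This sucrose protocol does have a complication when the readout is a whole-cell current. In cultured mouse hippocampal neurons deficient in synaptotagmin-1, -7 or both, the electrical resistance between patch pipette and cell roughly doubles from the first pulse to the second. Current crossing that resistance uses up some of the voltage that drives it. Circuit theory therefore predicts a smaller second response and an underestimate of refilling, which is why people making those recordings should measure resistance before each pulse.

Your neurons are intact inside a sealed chamber, and your signal is light collected by a camera. There is no patch pipette for the signal to pass through, so whatever drives the resistance rise, that error cannot enter your measurement. Run the two pulses and report the fluorescence ratio as your estimate of refilling at 40 s.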